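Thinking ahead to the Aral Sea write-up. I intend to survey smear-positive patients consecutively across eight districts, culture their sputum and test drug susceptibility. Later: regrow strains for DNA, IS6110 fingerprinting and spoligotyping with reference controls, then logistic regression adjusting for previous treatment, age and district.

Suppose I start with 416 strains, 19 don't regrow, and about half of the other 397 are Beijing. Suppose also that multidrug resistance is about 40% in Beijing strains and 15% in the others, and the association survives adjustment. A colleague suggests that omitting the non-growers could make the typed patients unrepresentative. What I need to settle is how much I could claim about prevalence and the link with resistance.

The non-growers are only 19 of 416, or 4.6%, which limits their influence however unusual they are. With about 198 Beijing strains among those typed, the full-set share would be 48% if none of the 19 were Beijing and 52% if all were. That is narrower than the sampling uncertainty of roughly five percentage points either way.

For resistance, I'd have about 79 of 198 Beijing strains against 30 of 199 others, a crude odds ratio near 3.8. In the worst case, all 19 would be multidrug-resistant non-Beijing strains. Resistance in that group would rise to 49 of 218, or 22%, still well below 40%, leaving an odds ratio near 2.3. The omission cannot change either conclusion.

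I can claim that about half of the strains from smear-positive, culture-positive patients in these districts are Beijing (roughly 45–55%), and that Beijing is associated with multidrug resistance after adjustment for previous treatment, age and district. I'll report the adjusted odds ratio with its confidence interval and state that 19 strains did not regrow.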